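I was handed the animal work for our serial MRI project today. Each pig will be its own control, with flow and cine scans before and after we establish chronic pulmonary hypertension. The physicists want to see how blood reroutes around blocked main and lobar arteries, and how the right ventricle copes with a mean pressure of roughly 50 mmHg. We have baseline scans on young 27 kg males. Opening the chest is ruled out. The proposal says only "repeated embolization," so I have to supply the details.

Whatever I inject has to stop centrally and still be there at the last scan. Clot will lyse. Spheres will end up in the periphery, and mixing in silk snippets would probably buy only mild hypertension while still endangering the ventricle. What I need is long silk, which seems to tangle in large vessels and then acquires a fibrin coat. That is sufficient without carriers, ligation or nitric oxide synthase inhibitors. I must make sure nobody shortens it for easier loading.

My tray will hold 30 sterile size 0 strands, each 15 cm long, of which a session should consume 15–30. I will ask anesthesia for room air and normocapnia to keep the pressures interpretable. A long 6 Fr sheath goes into the chosen pulmonary artery, with a Y-connector in place of its valve so that I can watch pressure through a fine catheter. Then I drive in each strand separately with a firm push from a 10 mL syringe of saline.

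I will begin with the smaller left territory, do the right a week later, and return to the left a week after that. On the right, my tip must sit past the cranial lobe takeoff, since that lobe will carry the rerouted flow.

My successive cutoffs are mean pulmonary pressures above 40, 45 and 50 mmHg. I stop short of them for declining cardiac output, mean arterial pressure below 60 mmHg or complete occlusion on the angiogram. I could still lose animals to acute right ventricular failure, so I need reserves.

The final scan belongs four weeks after session three, when I anticipate a mean near 50 mmHg and a right ventricular ejection fraction around 35%. Because the supporting evidence is slim, I will verify pressure by catheter and plug location by angiography and necropsy. The physicists should expect a ventricle that is still compensated, without fibrosis.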